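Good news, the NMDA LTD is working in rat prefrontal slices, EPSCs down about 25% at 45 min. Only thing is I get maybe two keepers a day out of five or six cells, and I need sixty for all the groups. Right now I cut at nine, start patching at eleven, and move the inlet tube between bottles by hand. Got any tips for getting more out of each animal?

Two keepers a day is respectable, but I'd replace the tube swapping with a valve manifold near the chamber, since bubbles and flow changes cost cells. Keep both lines primed, gassed and matched for flow.

Then save rig time by dropping cells early if access exceeds about 25 MΩ or the baseline hasn't settled within ten minutes. Start patching after an hour's recovery, and hemisect so each attempt gets a fresh slice. Log when cells fail: losses at switching suggest perfusion, during NMDA too much drug, and later on pipette drift. If cells never recover from NMDA, pilot an immediate 5 minute chase of 100 µM APV to block lingering drug, rechecking LTD before adopting it for all groups.

Three keepers a day would turn thirty days into twenty. Spread each rat's slices across treatments, since you still need enough animals per group, and consider field recordings for groups that don't need patching.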